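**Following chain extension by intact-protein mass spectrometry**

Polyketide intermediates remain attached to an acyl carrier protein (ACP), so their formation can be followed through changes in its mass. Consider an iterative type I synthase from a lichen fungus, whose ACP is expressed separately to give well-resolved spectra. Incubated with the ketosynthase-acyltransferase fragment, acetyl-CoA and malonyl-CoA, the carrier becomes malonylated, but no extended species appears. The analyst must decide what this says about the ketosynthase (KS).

The spectrum cannot establish that the KS is inactive. A carrier removed from its synthase may remain a good acyltransferase substrate while failing to support condensation. Neither a better detector nor revised domain boundaries can be relied on to correct this.

The initial design should therefore include a type II carrier, such as *E. coli* holo-ACP, which naturally functions as a separate protein. Use each carrier at 100 µM holo with 5 µM enzyme, and confirm both malonyl loading and acetyl priming of the KS. Acetoacetyl and malonyl adducts differ by only about 2 Da, so distinguish them by phosphopantetheine ejection. Search for longer and released products as well. Include reactions lacking KS, containing cerulenin, or using a catalytic cysteine-to-alanine mutant.

KS-dependent extension on the bacterial carrier alone demonstrates catalytic competence and points to the excised ACP. Such rescue is known from a single bird enzyme, making it an inexpensive precaution in fungi, where excised carriers often work. When both carriers fail, the KS fragment is also suspect, and the undivided synthase should be tested.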